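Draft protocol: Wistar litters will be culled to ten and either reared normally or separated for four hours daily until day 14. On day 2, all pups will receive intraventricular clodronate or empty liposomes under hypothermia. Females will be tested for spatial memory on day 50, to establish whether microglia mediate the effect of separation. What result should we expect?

Comments: The reference animals undergo an intervention aimed at the proposed mediator. Where that intervention is active, it may join with the intended insult to cause harm, and losing the mediator prevents their combined effect.

You may well see a deficit only in separated females given empty liposomes. However, these particles can alter microglia at this age, so the apparent rescue could overstate the case. Possibly, though this is unproven, the whole deficit depends on the injection. To make the result interpretable:

1. Add saline and uninjected groups to both rearing conditions.
2. Compare the percentage of unbranched microglia about 24 hours after saline or empty liposomes.
3. Estimate separated minus normally reared performance in each treatment, and contrast these effects with confidence intervals.
4. Attribute the deficit to separation alone, with microglial involvement, only if all three controls show it similarly and clodronate lessens it.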